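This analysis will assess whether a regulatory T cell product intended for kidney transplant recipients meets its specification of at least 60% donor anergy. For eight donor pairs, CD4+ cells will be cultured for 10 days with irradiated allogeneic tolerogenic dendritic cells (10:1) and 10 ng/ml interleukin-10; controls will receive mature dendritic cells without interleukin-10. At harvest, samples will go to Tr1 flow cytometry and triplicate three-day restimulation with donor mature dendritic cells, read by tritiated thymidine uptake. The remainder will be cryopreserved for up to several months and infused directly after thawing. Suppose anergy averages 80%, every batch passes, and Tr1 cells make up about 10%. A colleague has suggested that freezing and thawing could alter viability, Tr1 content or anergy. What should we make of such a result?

Your 80% means that the harvested product incorporates a fifth as much thymidine as the control on meeting donor cells again. That is compatible with 10% Tr1 cells, because only a minority of the starting CD4+ cells recognise the donor, and much of the remainder is carried along as bystanders.

At restimulation, dying cells would also give low counts. However, death alone would require roughly a fivefold deficit in functioning responders. That is unlikely if you plate equal viable numbers, and interleukin-10 with tolerogenic dendritic cells is an established way to induce real hyporesponsiveness. A preserved third-party response would confirm that it is donor specific.

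The infused portion then goes through freezing, storage and thawing, which the tested sample skips. Some cells will die, reducing the viable dose, but months at liquid nitrogen temperatures should add little damage. To fail the specification, an average batch would have to double its relative donor response from 20% to 40%. That would take substantial selective loss of regulatory cells or reversal of anergy. Anergy rests on signalling and gene expression states that surviving cells should retain, so I would expect smaller shifts, although batches near 60% have less margin.

I would take the result as good evidence that the process meets its anergy specification, and expect the thawed product to remain anergic with broadly similar Tr1 content and somewhat fewer live cells. Report the figures as harvest values, and confirm them on retained vials during ordinary stability testing. Your colleague's suggestion does not overturn the pass.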